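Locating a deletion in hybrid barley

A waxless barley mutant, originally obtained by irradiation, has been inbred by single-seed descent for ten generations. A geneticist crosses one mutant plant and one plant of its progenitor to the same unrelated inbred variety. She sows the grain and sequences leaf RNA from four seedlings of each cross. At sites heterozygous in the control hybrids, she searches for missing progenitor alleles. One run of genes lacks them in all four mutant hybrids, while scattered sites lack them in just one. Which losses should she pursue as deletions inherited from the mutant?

A list of every missing allele would mistake sampling noise for inherited deletions. At modest depth, an allele can go unread by chance, especially if it is the more weakly expressed one.

Losses confined to one replicate deserve protection when plants are multiplied vegetatively from mutated tissue. Such plants can receive different cell lineages, so a real and even common deletion may be absent from one sample. These seedlings, however, each grew from a fertilized egg, and their mutant parent is essentially homozygous after ten generations of inbreeding. Every seedling should inherit its deletions in every cell. The usual requirement for replicate agreement is right.

Select sites that are well covered and heterozygous in all four controls. Keep those that have adequate depth and lack the progenitor allele in all four mutant hybrids, and order them along the chromosomes. Pursue the shared run and set aside the scattered sites. Finally, test the interval in the mutant's genomic DNA, because silenced genes and deleted genes can look alike in RNA.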